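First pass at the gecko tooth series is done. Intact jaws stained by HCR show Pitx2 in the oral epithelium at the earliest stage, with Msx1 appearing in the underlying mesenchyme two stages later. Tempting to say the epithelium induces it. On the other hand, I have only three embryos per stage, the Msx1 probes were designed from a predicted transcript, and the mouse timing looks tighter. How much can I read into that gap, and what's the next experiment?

The gap shows only that Pitx2 is detectable first in intact jaws. That fits induction, but whole mounts can miss faint early expression in facial mesenchyme and suggest a false order. Sections will show whether that applies in gecko. The later Msx1 signal suggests the probes work, though they may be weak.

1. Check the timing first. Run both genes on serial fresh-frozen jaw sections from the gap stages, aiming for five or six embryos each, and go earlier if positive. Include no-probe controls and same-stage limb bud for Msx1, though neither limb signal nor extra probe validates a negative whole jaw. Verify the predicted transcript by sequencing an RT-PCR product. If both genes appear together, their order is unresolved.
2. Then test induction. Separate jaws with dispase before Msx1 appears on sections, and culture mesenchyme alone or recombined with epithelium, alongside intact explants, for two to three days. Msx1 appearing only with epithelium supports induction, provided the isolated mesenchyme stays healthy.
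3. Try rescue with BMP4 beads, which induce Msx1 in mouse dental mesenchyme, against BSA controls.

Compare species by tooth morphology, since their stages aren't equivalent.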